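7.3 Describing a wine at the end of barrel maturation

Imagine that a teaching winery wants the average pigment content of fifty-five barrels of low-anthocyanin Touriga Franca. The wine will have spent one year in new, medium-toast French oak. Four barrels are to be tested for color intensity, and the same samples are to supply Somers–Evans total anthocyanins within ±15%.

A barrel count belongs to a particular measurement. In this wine, Somers–Evans anthocyanins vary about ten times more than color, with a coefficient of variation (CV, standard deviation divided by mean) of 30–50%. For 95% confidence, solve n = (t × CV/15)², where Student's t has n − 1 degrees of freedom. The answer is roughly 18–45 barrels.

Liquid chromatography can give much lower CVs in other oak-aged reds, for reasons still unsettled. Before expanding the sampling or dropping anthocyanins, run both assays on duplicate draws from five nearly mature barrels. Provided duplicates agree, try the steadier assay and calculate n from its own CV.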